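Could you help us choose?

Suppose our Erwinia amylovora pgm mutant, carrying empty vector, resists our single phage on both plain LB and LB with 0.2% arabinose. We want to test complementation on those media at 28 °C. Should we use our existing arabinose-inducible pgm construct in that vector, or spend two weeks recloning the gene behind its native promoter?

**Reply**

An added ingredient can act in ways unrelated to its intended function and still get that function's credit. In some ubiquitination assays, a carrier protein promotes product formation although it cannot carry ubiquitin at all.

Arabinose can mislead similarly, by restoring infection of a pgm mutant without the gene. For that to spoil your test, it must make the empty-vector mutant sensitive to your phage. Under your conditions, that strain stays resistant.

Use the existing construct. Spot tenfold dilutions on your usual strains and calculate efficiency of plating against the wild type on the same medium. If the induced complemented strain becomes sensitive, you can attribute that to pgm.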